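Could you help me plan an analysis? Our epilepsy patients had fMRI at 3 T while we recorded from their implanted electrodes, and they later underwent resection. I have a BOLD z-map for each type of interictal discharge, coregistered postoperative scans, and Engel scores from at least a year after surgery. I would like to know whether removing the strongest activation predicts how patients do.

A quick split into peak removed and peak spared would predict failure for people who often do well, namely those who had a weaker cluster resected. Contacts attenuate nearby signal, which may demote the important activation.

Threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the two strongest cluster peaks, keep maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1. Expect to lose about half, and sort the remainder.

- Full concordance means the strongest peak lies inside the cavity.
- Partial concordance means it lies outside, within 2 cm, and its cluster overlaps the cavity.
- Partial discordance means its cluster is entirely spared but another is resected.
- Full discordance means no significant cluster is resected.

Compare only the full categories, using Fisher's exact test on Engel I–II versus III–IV. Report both partial categories as indeterminate. Full discordance suggests poor outcome, whereas full concordance cannot promise success.

The evidence is thin and other labs' results are mixed, so tabulate your partial categories separately and check whether pooling them weakens prediction.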